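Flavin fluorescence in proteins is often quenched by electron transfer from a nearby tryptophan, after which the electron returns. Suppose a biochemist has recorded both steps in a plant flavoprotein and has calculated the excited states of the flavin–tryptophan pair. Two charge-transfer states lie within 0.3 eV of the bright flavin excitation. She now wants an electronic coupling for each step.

The return step looks like a two-state problem because the ground state is so remote. The two-state fragment charge difference formula shows why that impression misleads:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is the donor-minus-acceptor charge matrix. If neighboring states contribute a few hundredths of an electron to Δq₁₂, a gap of several electronvolts turns that into tens of meV. A small recombination coupling may thus be overstated 30- to 100-fold, even when charge transfer is fairly complete. Forward couplings, with their small gaps, tend to err by threefold or less in either direction.

The remedy is to construct Δq for the ground state and all low excited states at once, including the bright one. Its eigenvectors divide into a neutral family, with eigenvalues around 0, and a charge-transfer family, around ±2. Rewrite the Hamiltonian in these vectors and diagonalize within each family. The remaining off-diagonal elements are the couplings.

These magnitudes rest on limited, mixed evidence and cannot serve as correction factors. Check each protein by enlarging the state set until the couplings hold steady, then comparing calculated and observed kinetics.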